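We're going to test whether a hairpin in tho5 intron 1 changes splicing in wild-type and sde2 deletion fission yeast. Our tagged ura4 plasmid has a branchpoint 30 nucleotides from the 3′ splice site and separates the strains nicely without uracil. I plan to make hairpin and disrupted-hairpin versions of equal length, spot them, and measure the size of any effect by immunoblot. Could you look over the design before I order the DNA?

Order both versions at several spacings, about 12, 21 and 30 nucleotides, and test them in both strains. Your plate reporter yields little protein even in wild type, so a real hairpin effect could disappear among faint bands. At about 21 nucleotides, the parent intron lets both strains grow but separates them more clearly on blots. The shortest spacing provides a detection control. A hairpin may shift these working points, so let the series decide. Score growth with a weak pair, and use an intermediate pair with a clear wild-type band for immunoblots and your first RT–PCR.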